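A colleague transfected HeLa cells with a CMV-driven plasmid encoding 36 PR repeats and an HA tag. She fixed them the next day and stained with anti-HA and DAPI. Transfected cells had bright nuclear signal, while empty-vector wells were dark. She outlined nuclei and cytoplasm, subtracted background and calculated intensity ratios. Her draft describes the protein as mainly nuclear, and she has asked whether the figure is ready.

Her reading is sound. Staining becomes a doubtful test when long polyPR is expressed from an endogenous promoter. Tag and repeat antibodies can then both miss it in tissue sections, so expression must be established from transcripts and denatured lysate. Her construct has only 36 repeats and is overexpressed from CMV. That kind of polyPR stains well and is known to be nuclear, and her signal clearly exceeds the control. She should summarize the ratios by independent transfection and report nuclear localization for this construct as planned.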